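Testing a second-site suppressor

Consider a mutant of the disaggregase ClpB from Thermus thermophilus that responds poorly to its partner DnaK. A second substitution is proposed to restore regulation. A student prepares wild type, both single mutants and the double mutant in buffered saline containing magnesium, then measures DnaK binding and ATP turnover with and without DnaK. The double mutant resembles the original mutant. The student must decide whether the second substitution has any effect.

A verdict on suppression requires two preparations of each protein. The nucleotide available during purification can shape an AAA-ATPase variant's later behaviour, even after brief incubation with ATP. A single condition may therefore exaggerate the original defect or obscure its rescue.

Separate each of the four cell harvests into equal portions before lysis. Carry one through purification without added nucleotide, and the other through otherwise identical buffers that all contain 1 mM ADP. Determine concentrations and yields with a dye assay, and adjust every reaction to the same final ADP concentration.

For both sets, tabulate basal activity, activity at saturating DnaK and their ratio. Measure binding and release at a constant ATP concentration. Within each condition, compare the double mutant with both single mutants and wild type, using independent preparations.

Failure to rescue in both conditions supports calling the substitution ineffective in these assays. Rescue in only one should be reported as conditional. The approach rests on findings for a single ATPase and does not identify the more physiological preparation, so pilot it and check suppression in cells.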